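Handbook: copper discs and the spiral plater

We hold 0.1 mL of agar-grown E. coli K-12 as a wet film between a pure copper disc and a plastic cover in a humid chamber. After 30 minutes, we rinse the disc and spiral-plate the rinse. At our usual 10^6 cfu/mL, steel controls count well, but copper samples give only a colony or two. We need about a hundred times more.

1. Raise the density to 10^8 cfu/mL. Survivors should rise proportionally, because log reduction on metallic copper stays roughly constant from 10^5 to 10^9 cfu/mL, although copper-binding calculations predict protection.
2. Harvest the extra cells from agar, because broth-grown cells are harder to kill.
3. Keep the 30 minutes, because time affects killing much more than density does.
4. Run both densities and an intermediate one together, using three independent cultures, and compare log10(steel count / copper count). This check matters because evidence is limited and other labs' results are mixed.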